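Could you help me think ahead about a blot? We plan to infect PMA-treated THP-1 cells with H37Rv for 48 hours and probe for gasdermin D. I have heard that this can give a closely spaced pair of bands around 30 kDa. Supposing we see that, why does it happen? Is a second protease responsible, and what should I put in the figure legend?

Expect two bands at 30–32 kDa. Two different antibodies recognize both, so both are GSDMD, but only the upper matches the pore-forming fragment. The cause is unsettled. Cleavage elsewhere is possible, as is trimming or modification of the usual fragment, so don't credit a protease or call the lower band inactive.

Alongside your samples, run differentiated THP-1 cells given LPS (100 ng/mL, 4 hours) and then nigericin (20 µM, 30 minutes). Quantify the co-migrating band as the canonical fragment. Report the other separately as unassigned, noting whether counting it changes your conclusion.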